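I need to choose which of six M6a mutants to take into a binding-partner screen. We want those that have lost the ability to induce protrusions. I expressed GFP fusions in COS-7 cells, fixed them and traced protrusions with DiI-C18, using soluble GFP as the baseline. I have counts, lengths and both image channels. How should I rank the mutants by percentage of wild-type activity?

Remeasure before you rank. DiI can miss thin M6a tubules or their ends, pulling active constructs toward baseline. A working mutant could therefore enter your screen as inactive.

1. Replace soluble GFP, which poorly reveals tubules containing little cytoplasm, with a GFP-tagged membrane protein that reaches the surface without tubulating.
2. Compare GFP counts and lengths in living and fixed cells for every construct, including that control. Fixation can shorten protrusions or remove about half, which retracing old images cannot repair. If either measure declines, rank from live images.
3. Trace GFP in about 30 cells per construct and count protrusions longer than 5 µm.
4. Using mean counts, calculate activity as 100 × (mutant − control) / (wild type − control). Confirm that apparently inactive mutants reach the surface.

If you prefer an independent stain, switch to red fusions and NBD-C6-sphingomyelin, which labels farther toward the tips. Do not apply a blanket correction to the DiI numbers. The evidence is qualitative, so estimate your own shortfall by tracing the same cells separately in both channels.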